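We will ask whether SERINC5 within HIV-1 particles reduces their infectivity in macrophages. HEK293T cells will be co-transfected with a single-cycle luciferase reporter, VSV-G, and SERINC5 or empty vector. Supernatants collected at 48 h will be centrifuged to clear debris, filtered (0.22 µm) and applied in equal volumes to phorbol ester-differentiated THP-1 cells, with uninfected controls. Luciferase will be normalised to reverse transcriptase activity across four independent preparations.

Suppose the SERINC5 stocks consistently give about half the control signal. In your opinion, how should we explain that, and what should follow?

Let's trace what reaches the macrophages. Spent medium, leftover DNA and transfection reagent can all provoke antiviral responses, but both stocks contain them. The filter loses some virus and phorbol ester lowers permissiveness, again in both arms.

Spinning and filtering do let vesicles and soluble factors through. To explain our result, these would have to differ specifically with SERINC5 and halve infection in all four preparations. SERINC5 is a multipass membrane protein that enters budding virions, and HEK293T cells respond weakly to transfected DNA, so a selectively induced antiviral factor is unlikely. Vesicles carrying SERINC5 are plausible, but we have no particular reason to expect them to protect target cells that strongly.

The extra plasmid could also reduce VSV-G loading, which reverse transcriptase activity wouldn't reveal. That would probably take a substantial drop, and it should impair infection of other target cells too.

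Our best reading is that SERINC5 roughly halves infectivity per particle in these macrophages, most likely through the particles themselves. Next we should blot gradient-purified virions for SERINC5, VSV-G and capsid, and retest them on macrophages and undifferentiated THP-1 cells. We should also add supernatant from SERINC5-expressing cells lacking the reporter to control virus. We expect the reduction to follow the virions.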